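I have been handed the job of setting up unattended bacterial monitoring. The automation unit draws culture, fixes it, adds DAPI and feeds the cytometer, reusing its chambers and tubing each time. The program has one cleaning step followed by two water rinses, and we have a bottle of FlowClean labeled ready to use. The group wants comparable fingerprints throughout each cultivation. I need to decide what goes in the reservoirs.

My next sample will incubate wherever that cleaner has been, probably alongside leftover protease and detergent. Neat or 10% FlowClean can therefore change the fingerprint, and neat barely beats water at clearing cells. I will fill the reservoir with 1%, made from 10 mL cleaner and 990 mL ultrapure water, and retain the two rinses.

I should tell the group to expect around 1–4% carryover, since 0.1% is unrealistic. This starting point rests on limited evidence, so I will run blanks after our cultures and compare patterns against manual preparations.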